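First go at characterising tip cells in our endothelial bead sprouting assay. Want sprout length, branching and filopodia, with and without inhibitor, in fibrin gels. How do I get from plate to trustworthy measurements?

I'd fix at one time point and measure confocal stacks, piloting on controls first.

1. Run vehicle and inhibitor in three wells each, across three independent experiments. Add inhibitor after sprouts emerge if tip behaviour is your main interest.
2. Before neighbouring sprouts meet, usually days 3 to 5, fix in warm 4% paraformaldehyde for 30 minutes.
3. Permeabilise with 0.5% Triton and stain overnight with phalloidin and DAPI.
4. Image ten isolated beads per well, avoiding those touching the bottom. Use 10x or 20x for sprouts, and 40x to 60x immersion with 0.5 µm steps for filopodia.
5. Trace blinded in Fiji's SNT, recording length, branches per sprout and filopodia per tip.
6. Compare experiment means, including beads without sprouts.

Use thin gels on coverslip glass so the objective can reach. Endothelial filopodia usually survive fixation, but if they look sparse, check for losses by imaging a few membrane-labelled tips per condition before and after fixing.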